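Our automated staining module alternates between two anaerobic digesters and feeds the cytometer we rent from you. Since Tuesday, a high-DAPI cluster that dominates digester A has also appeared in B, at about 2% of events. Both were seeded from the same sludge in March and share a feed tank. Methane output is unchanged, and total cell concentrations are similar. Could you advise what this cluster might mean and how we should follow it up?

The likeliest explanation is carryover from A in the shared staining module. These modules can carry over a few percent even when washing properly, but the sudden appearance suggests a changed wash, failing rinse or leaking valve, so I would test that before interpreting it biologically.

1. Take a sample directly from B, stain it by hand and measure it on the cleaned cytometer, bypassing the module. If the cluster is absent, it comes from the automated sampling path.

2. Run A followed by three B samples through the module, then A followed by a stained blank. A cluster that fades with successive B samples and appears in the blank indicates carryover. A steady 2% seen only through the module suggests a leaking selector valve, biofilm or contaminated reagent.

3. Check what changed on Tuesday, especially rinse supply, cleaner dilution, tubing and method edits. Clean the lines and chamber, replace the reagents, and flush at least three line volumes between digesters. If you use FlowClean between samples, start at 1% in ultrapure water with two water rinses, then recheck blanks and patterns. At 10% or neat it can distort DAPI fingerprints without reliably removing more cells. If the cluster persists, have the valve inspected.

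4. If the manual sample also contains it, test the feed tank and check for backflow from A. Growth of a shared sludge organism is also possible without affecting methane. Sorting and 16S sequencing would help establish whether the populations match.

Please flag B's data since Tuesday in the meantime, as carryover would also have added A's other clusters.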